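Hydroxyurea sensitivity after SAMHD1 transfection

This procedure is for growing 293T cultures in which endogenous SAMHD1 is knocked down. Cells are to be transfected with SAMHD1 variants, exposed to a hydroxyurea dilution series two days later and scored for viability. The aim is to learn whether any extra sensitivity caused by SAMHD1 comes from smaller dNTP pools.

Overexpressed D137A leaves these cells with dNTP pools between those of empty vector and wild type, although the purified mutant is reportedly defective.

1. Transfect empty vector, wild type, D137A and D207N on three separate occasions. D207N supplies a control that leaves pools intact.
2. Measure dATP and blot SAMHD1 at 48 hours, before treatment, because findings with D137A vary among laboratories.
3. Proceed only if wild type depletes dATP and D207N matches vector, since these anchor the comparison.
4. Judge dependence on depletion from wild type versus D207N, because sensitivity shared with D137A could still reflect smaller pools. Plot D207N as the null.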